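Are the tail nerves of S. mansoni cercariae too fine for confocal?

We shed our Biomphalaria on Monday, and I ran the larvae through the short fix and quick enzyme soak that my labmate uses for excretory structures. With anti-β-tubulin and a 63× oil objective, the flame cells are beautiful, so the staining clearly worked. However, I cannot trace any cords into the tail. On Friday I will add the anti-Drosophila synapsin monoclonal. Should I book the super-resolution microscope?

Your confocal should be adequate. If that soak contains Proteinase K, it is the likely culprit: a few minutes often strips tubulin reactivity from nerves and leaves flame cells looking perfect. Synapsin staining suffers too, probably through epitope cleavage, and better optics cannot recover that.

On Friday, mix the suspension vigorously with an equal volume of 8% formaldehyde in artificial pond water and leave it for 2 hours. After rinsing, replace the soak with 1% SDS in PBS for 20 minutes, using no enzyme. Then rinse, block, stain and look for two tail cords.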